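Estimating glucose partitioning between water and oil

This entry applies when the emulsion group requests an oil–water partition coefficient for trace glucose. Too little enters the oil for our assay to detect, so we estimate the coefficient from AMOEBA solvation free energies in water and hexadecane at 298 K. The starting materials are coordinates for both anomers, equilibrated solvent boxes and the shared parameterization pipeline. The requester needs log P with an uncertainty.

1. Generate multipoles with Poltype2. Use grid-based distributed multipole analysis, because the expected values below need rechecking under other schemes.

2. Make sure the oxygen quadrupoles retain 100% of their gas-phase values. This step matters most. Routine preparation cuts those on hydroxyls to 0.6–0.7, an adjustment borrowed from small alcohols that makes glucose hydration roughly 4–6 kcal/mol less favorable than the customary reference. Hexadecane forms no hydrogen bonds, so expect little cancellation and a log P shifted upward by several units.

3. Inspect the final file against the unscaled multipoles, since the pipeline may apply the cut automatically. Undo it by dividing each affected quadrupole component by the factor applied. Do not add scaling to hydrogens.

4. Obtain ΔG(hydration) as ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water), where every term refers to switching the interaction off. Use the spread of three replicates, because bootstrap errors are optimistic.

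5. Combine the anomers as 36% α and 64% β to represent aqueous glucose, and compare with −25.5 kcal/mol. Expect about −26 for β alone.

6. Confirm other properties, because low vapor pressure makes that reference uncertain. Look for about 11 hydrogen bonds to water with a 3.5 Å donor–acceptor cutoff and angles above 145°, donor lifetimes near 8 ps, and finite-size-corrected diffusion near 6.6 × 10⁻¹⁰ m²/s at 0.1 mol/kg. Hydration-shell structure will not reveal leftover scaling.

7. Repeat step 4 in hexadecane. For each anomer, calculate log P = [ΔG(hydration) − ΔG(solvation, oil)]/(2.303RT), then average P using the aqueous populations and propagate the replicate errors. Label the result a prediction, since the water checks do not validate the oil leg.

8. Revalidate before extending the work. Above about 0.5 mol/kg the benefit is not assured, and full quadrupoles worsen diffusion in syrups. Check α1→4 torsions against NMR for oligomers, and test both 0.7 and 1.0 against independent data for other sugars.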